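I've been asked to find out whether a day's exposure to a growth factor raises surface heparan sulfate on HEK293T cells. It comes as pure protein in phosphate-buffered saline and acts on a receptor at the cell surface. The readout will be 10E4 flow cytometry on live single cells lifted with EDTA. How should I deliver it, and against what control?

Extra growth might seem a problem, but cytometry measures each cell separately, so more cells won't simply add up to more signal.

I would normally compare against vehicle, and that can deceive when the vehicle itself lowers the readout: preventing a fall then resembles causing a rise. This is the risk when plasmids are delivered with polyethylenimine. The polymer drives heparan sulfate proteoglycans inside, and a protein that counters the loss, probably by slowing uptake, seems to increase them.

For that to happen here, something would have to deplete my controls. But this protein reaches its receptor straight from the medium, with no transfection reagent, and a little saline removes no heparan sulfate. I'll pipette it directly into the wells, give the controls an equal volume of its buffer, and compare background-subtracted medians across independent cultures.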